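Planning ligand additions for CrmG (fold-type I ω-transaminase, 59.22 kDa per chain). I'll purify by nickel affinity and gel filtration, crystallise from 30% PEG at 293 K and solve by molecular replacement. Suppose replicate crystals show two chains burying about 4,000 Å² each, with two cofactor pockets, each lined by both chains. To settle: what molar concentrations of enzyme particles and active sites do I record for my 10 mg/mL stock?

A 10 mg/mL stock contains 10 g/L, so dividing by 59,220 g/mol gives about 169 μM chains. Converting this to particles and sites depends on how those chains assemble.

Crystal packing, helped by the crowding in 30% PEG, could bring together chains that are separate in solution. If that happened here, assuming a dimer would underestimate the particle concentration twofold. However, packing contacts usually bury a few hundred to roughly 1,000 Å² per chain, far short of 4,000 Å². Both chains also line each cofactor pocket, which is the characteristic architecture of fold-type I transaminases and means that an isolated chain lacks a complete active site. A packing artefact is therefore very unlikely, as is appreciable dissociation at this concentration. The planned gel filtration offers a convenient cross-check, with an expected mass near 118 kDa.

For ligand additions, a separate consideration is whether every pocket retains pyridoxal phosphate through purification. Partial loss would reduce the number of sites ready to react with an amino donor, but it would leave the total number of pockets unchanged. Nothing described suggests substantial loss, and occupancy would need measuring only if an experiment relied on the exact concentration of catalytically competent sites.

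The stock should be recorded as about 84.4 μM CrmG homodimer (118.44 kDa) and 169 μM active sites. Although the pockets are shared between chains, there are two per dimer, equivalent to one per chain. Ligand additions should be calculated against the site concentration, so one equivalent is 169 μM in undiluted stock, or 16.9 nmol per 100 μL.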